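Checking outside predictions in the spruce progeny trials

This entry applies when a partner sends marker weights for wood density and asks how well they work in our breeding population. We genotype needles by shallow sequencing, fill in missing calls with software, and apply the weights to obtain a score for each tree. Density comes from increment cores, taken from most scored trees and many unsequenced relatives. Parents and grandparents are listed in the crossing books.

The customary model gives a marker score no residual, but sequencing mistakes, imputed calls and stray pollen create variation that the crossing books cannot explain. Counting independent noise as genetic should lower estimated accuracy by about 30% when score heritability is 0.5.

1. Remove training trees and keep unsequenced relatives, so the test is independent and well informed.
2. Fit each score as mean + pedigree additive effect + residual. If heritability is clearly below one, check labels, parents and imputation, because modelling cannot repair them.
3. Fit score and density jointly by REML, with site and block effects for density and unstructured genetic covariance, to measure their shared inheritance.
4. **Estimate both residual variances and their covariance.** A wrong parent disturbs both observations on a tree, and ignoring positive residual covariance should inflate accuracy. Start the score residual at 5% or more of its variance to avoid the boundary.
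5. Report the genetic correlation as accuracy, with score heritability and standard errors, so readers can judge it.
6. Refit with the score residual near zero and no residual covariance, since these biases rest on theory. Adopt that fit only if the free residual converged to zero.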